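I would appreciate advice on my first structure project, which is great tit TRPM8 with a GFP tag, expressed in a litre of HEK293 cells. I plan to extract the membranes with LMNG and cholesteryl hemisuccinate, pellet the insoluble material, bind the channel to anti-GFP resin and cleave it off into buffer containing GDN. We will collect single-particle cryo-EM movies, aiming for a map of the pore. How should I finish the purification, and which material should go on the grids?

Finish with ordinary gel filtration and freeze the included peak that contains the tetramer.

There is a TRPM8 preparation that calls for different fractions. When the avian channel stays in vesicles from sonicated cells, affinity capture alone gives poor signal-to-noise, and collecting the void peak of a sizing column greatly improves the images. You are extracting with LMNG, however, so your channels will be in detergent micelles. They are small enough to enter the pores of the resin, and your void will typically hold aggregates.

Equilibrate a Superose 6 column in your GDN buffer, keeping the detergent above its critical micelle concentration. Concentrate the cleaved protein, spin it briefly in the cold and inject the supernatant. Follow the absorbance at 280 nm, and run the fractions on a gel to confirm where the channel elutes. Leave out the void and any leading shoulder. Then pool the centre of the included channel peak, concentrate it and screen grids as you would for any solubilized membrane protein.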